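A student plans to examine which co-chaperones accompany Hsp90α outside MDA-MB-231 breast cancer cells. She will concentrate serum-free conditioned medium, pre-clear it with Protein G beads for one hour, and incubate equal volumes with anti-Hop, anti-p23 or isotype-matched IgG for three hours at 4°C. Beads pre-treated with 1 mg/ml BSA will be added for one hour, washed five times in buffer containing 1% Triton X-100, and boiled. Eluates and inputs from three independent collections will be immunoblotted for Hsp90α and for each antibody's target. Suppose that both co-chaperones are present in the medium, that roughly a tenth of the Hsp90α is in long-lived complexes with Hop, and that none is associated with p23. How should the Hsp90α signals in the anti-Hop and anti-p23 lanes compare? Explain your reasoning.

Each antibody captures its own target together with whatever stays bound through the washes. Anti-Hop should therefore recover Hop and its associated Hsp90α, since long-lived complexes should largely survive a few hours in the cold and washing in a mild non-ionic detergent. Anti-p23 should recover p23, but there is no bound Hsp90α to come with it.

Hsp90α is a chaperone, so could it stick to beads or antibodies and appear in both lanes anyway? To obscure the difference, nonspecific retention would have to approach the amount recovered with Hop, which is up to a tenth of the input. Pre-clearing, BSA blocking and five Triton washes should leave far less than that. The lanes also share the same starting medium and beads, and the isotype IgG shows how much background remains. Indiscriminate sticking to precipitated protein would affect p23 as well and should be similarly small after these washes.

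Blotting for the targets should confirm that both precipitations worked, so an absence of Hsp90α with p23 will not simply reflect failed capture.

Across the three collections, the anti-Hop lane should show a clear Hsp90α band at about 90 kDa, representing at most roughly 10% of the Hsp90α in the starting volume, and less if capture is incomplete. The anti-p23 lane should show little or none, matching the IgG control despite containing p23 itself.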